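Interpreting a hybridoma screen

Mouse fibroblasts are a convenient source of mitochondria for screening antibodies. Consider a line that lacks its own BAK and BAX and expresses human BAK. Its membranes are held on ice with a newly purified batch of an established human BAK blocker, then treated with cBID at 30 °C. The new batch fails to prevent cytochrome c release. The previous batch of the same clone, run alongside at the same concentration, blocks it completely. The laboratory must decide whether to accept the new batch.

The batch should be rejected pending routine quality checks. Failure on mouse membranes can have another explanation when the target is mouse BAK: an antibody raised against the human protein may bind the ortholog too slowly on ice, and must be pre-incubated at assay temperature before its reactivity is judged.

Here only the host cell is murine. The target is human BAK, and the earlier batch shows that this very antibody can block it in these membranes after cold pre-incubation. The positive control thus matches the test in both target and conditions, leaving the preparation of antibody as the variable.

Troubleshooting follows the usual course. Verify the label and remeasure the IgG concentration. Examine the protein by reducing and nonreducing SDS-PAGE for degradation, and by size-exclusion chromatography for aggregation. Make sure that both batches are in the same buffer, then titrate them side by side under the existing protocol. If the new material still falls short, purify it again from an authenticated stock of the clone. The incubation on ice can stay as it is.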